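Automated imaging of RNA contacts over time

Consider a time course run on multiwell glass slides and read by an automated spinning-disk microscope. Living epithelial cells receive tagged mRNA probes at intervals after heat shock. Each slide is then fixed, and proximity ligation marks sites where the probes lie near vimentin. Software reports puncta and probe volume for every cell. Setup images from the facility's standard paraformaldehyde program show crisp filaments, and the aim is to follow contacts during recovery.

Crisp filaments do not qualify a fixative for this assay. Paraformaldehyde, even in a stabilizing buffer, can depress vimentin ligation signal without visibly altering immunofluorescence. With probes already bound in the living cell, fixation can serve the protein partner. Immerse slides in methanol for 10 minutes, then acetone for 2, customarily at −20 °C. Expect more puncta with similar probe signal. Because support across antibodies and cell types is thin, pilot both treatments before automating. Adopt whichever gives more specific puncta per unit probe volume while preserving RNA and filaments.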